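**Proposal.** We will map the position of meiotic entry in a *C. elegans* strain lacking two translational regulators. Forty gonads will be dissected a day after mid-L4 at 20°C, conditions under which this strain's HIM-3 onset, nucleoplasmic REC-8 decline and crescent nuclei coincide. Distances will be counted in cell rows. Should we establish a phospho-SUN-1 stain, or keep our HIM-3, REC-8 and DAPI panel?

**Review.** Removing broad regulators and then reading a protein marker gives me pause, since the marker might be lost while the transition proceeds. This occurs, for unknown reasons, in *gld-1 gls-1*, where undetectable HIM-3 makes germ lines that enter meiosis look blocked. Such an error requires HIM-3 to part company with the other signs of entry. In your strain, at your age and temperature, all three agree.

Keep the existing panel, which is adequate under exactly those conditions. Count rows from the distal tip to where nucleoplasmic REC-8 falls, crescents form and HIM-3 appears. There is no need for another antibody.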